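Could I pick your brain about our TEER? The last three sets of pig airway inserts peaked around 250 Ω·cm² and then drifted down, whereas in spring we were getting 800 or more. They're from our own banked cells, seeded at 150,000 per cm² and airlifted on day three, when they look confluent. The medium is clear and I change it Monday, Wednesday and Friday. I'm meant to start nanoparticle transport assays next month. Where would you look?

I'd suspect the cells first, particularly a later passage or different freeze than in spring.

1. Run a spring vial beside your current cells. If only that tightens, rebank from it.
2. Test for mycoplasma now, because clear medium doesn't exclude it, and discard positive cultures.
3. Include fresh versus current medium in that comparison, replacing retinoic acid and other supplements, and check for changed insert or coating lots.
4. Delay airlift until TEER is rising, perhaps day five, since confluence can precede sealing.
5. Check the electrode on a blank insert, and measure at a consistent temperature and time after feeding.

If your bank involved long feeder-free expansion with Y-27632, growth at ambient oxygen may have weakened the barrier. Try expanding future banks at 2% from isolation, then differentiating at ambient oxygen, keeping Y-27632.

Start the checks this week to have an answer before your assays. A stable 250 Ω·cm² may still be usable if FITC-dextran leakage is low, but falling TEER would confound transport measurements.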